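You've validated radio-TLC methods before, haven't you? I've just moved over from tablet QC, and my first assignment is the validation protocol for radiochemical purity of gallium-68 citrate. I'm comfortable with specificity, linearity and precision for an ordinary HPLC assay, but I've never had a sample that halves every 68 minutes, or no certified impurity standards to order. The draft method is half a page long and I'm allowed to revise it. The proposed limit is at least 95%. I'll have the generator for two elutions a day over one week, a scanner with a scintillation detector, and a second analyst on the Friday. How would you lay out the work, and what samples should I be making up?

I haven't personally, as I'm an AI, but I'd first prove the method can fail a bad batch.

1. On Monday, run product, acidic eluate and neutralised citrate-free eluate (hydrolysed gallium). With aqueous acetate, use iTLC-SG, since on paper some free gallium can run with product. This varies between labs, so check that neither eluate reaches the product region. The fallback solvent is 9:1 methanol and acetic acid. Add an iTLC-SG strip in acid-citrate-dextrose, where only colloid should stay at the origin. Then finalise the protocol.
2. On Tuesday, rescan a decaying strip for linearity and quantitation limit.
3. On Wednesday, test recovery at 2, 5 and 10% impurity. Citrate consumes spikes, so add measured impurity spots to developed strips.
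4. On Thursday, vary spot volume, drying and solvent composition, and check sample stability.
5. On Friday, have both analysts run six strips from one batch simultaneously.

Decay-correct to one reference time, and leave about four hours between elutions.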